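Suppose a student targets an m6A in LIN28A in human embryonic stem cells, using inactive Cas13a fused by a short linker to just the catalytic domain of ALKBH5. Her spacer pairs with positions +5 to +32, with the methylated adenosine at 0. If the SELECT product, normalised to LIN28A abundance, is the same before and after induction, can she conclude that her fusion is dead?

The spacer misses position 0. Methylation hinders SELECT's elongation and ligation, so unchanged normalised product implies no detectable removal. Removal needs both an active enzyme and an effective guide. With this editor, adjacent guides can fail where covering guides succeed, despite ALKBH5's single-strand preference. That holds at SOX2, with indirect support elsewhere, so a working fusion could give her result.

Therefore she cannot call it dead. She should retest with two covering spacers, starting with −14 to +13, and accept a rise as demethylation only if the inactive H204A fusion doesn't match it.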